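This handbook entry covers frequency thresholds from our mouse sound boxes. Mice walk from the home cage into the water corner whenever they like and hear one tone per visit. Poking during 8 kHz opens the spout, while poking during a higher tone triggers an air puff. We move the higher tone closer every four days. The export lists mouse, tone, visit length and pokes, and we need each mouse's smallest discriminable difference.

1. Plot safe-visit lengths, split by poking, preferably from before conditioning. A narrow, early, pokeless peak marks visits that probably were not drinking attempts.
2. Fix a cutoff covering that peak before calculating d′, so the result cannot sway you. Without such a peak, skip filtering.
3. Remove all shorter visits for both tones, poked or not. Counted as withholding, they raise false alarms, shrink d′ and inflate thresholds.
4. Keep longer pokeless visits, since these may reflect decisions.
5. Give filtered and unfiltered thresholds, because some fast departures really are escapes from the punished tone.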